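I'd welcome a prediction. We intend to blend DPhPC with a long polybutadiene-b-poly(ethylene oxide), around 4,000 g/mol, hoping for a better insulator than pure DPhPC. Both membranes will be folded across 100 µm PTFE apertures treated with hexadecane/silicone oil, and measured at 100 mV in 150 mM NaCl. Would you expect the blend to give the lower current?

Your comparison changes the material while holding its preparation fixed. That tends to reward whichever material the preparation already suits, and the order can reverse under another recipe. In transcript assembly, for example, lightly cleaned sequencing reads are fine for some programs, while another recovers many more genes after stricter cleaning, probably because it copes worse with errors.

Your membranes correspond to the programs, and the aperture oil to the cleaning. Even if the blend is the better insulator, a poor seal could give it the higher current and persuade you to drop it.

I suspect that outcome because hybrids made with a shorter version, about 1,000 g/mol, reportedly leak with hexadecane/silicone oil but seal with hexadecane alone. Pure DPhPC is content with either. The report gives no size or mechanism, so I can't say that longer chains will do the same.

To find out, prepare both compositions with your mixture and, on silicone-free equipment, with 4% v/v hexadecane in pentane. Make several independent membranes per combination, check capacitance, and calculate G = [I(V) − I(0)]/V from steady currents. If the extra conductance appears only when blend and silicone meet, base your ranking on the membranes made with hexadecane alone.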